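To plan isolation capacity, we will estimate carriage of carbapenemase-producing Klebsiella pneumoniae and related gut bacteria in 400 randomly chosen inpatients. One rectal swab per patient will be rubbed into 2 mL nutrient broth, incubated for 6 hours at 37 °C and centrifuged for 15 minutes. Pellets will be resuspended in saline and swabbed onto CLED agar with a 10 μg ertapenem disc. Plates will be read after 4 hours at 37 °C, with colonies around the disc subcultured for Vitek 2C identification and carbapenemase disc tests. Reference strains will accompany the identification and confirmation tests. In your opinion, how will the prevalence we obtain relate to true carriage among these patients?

I'll follow a carrier's swab through to the point where someone has to see a colony. Six hours in nutrient broth will multiply the carbapenemase producers, but also the susceptible gut flora. Centrifugation concentrates both, so the resistant organisms will often still be a small minority when plated.

They then get only four hours on agar. Allowing for some lag and a doubling time of 20 to 30 minutes, I estimate that each cell becomes roughly a few hundred to a few thousand cells, whereas a visible colony needs around a million or more. A very heavy inoculum can produce a faint film by then, so a patient whose flora is dominated by a resistant strain might be noticed. Scattered resistant cells near the ertapenem disc, however, will remain invisible. Those plates will be called negative, and nothing will be subcultured. The reference strains won't expose this, because they check only identification and confirmation, after the loss has happened.

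I also wonder whether slow growers would require 48 hours rather than 24. To matter, they would have to be the only resistant organisms in a sizeable share of carriers. Klebsiella and its relatives, including carbapenemase producers, generally form good colonies overnight, so I would expect a second day to add little.

As written, I expect the measured prevalence to fall far below true carriage, possibly close to zero, leading you to plan too few isolation beds. I would incubate the plates for 18 to 24 hours before picking colonies within or near the inhibition zone. Before starting the survey, I would also run a known producer, mixed at low numbers into negative faecal material, through the whole procedure. With that change, the estimate should be useful for planning, though still somewhat low because a single swab misses some light carriers.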